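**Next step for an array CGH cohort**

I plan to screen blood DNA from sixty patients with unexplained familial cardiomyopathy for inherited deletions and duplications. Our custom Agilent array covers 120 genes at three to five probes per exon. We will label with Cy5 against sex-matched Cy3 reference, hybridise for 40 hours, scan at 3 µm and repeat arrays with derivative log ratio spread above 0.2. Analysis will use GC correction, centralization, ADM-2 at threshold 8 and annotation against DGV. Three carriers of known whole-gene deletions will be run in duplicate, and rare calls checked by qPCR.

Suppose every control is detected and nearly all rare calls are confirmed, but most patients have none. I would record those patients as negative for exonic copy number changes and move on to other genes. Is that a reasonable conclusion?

A low yield would be unsurprising, since copy number changes explain only a small share of familial cardiomyopathy. Blood is suitable for inherited variants, and GC correction, sex matching and your noise limit address the usual artefacts. Centralization should also be safe, because nearly all of the 120 genes will be diploid in any patient. What matters is whether the analysis could call the smallest changes you intend to exclude.

The ADM-2 score is roughly the mean log ratio multiplied by the square root of the probe count and divided by the noise. A heterozygous duplication ideally gives a log2 ratio of 0.58. With noise of 0.2, three to five probes would score roughly 5 to 6.5, below your threshold of 8. A heterozygous deletion across three probes would ideally score about 8.7, but modest compression of its ratio to minus 0.8 brings that down to about 7. Cleaner arrays would do better, and probe weighting will shift these estimates, but an array could pass quality control while missing single-exon duplications and some single-exon deletions.

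Your checks would not reveal this. Whole-gene deletions generally span dozens of probes and clear the threshold easily, however often they are repeated. Confirmation by qPCR shows that the calls you made are real, but says nothing about events never called. Indeed, an overly strict threshold would produce exactly the results you describe.

I would therefore record these patients only as having no large copy number change detected, and take two steps before moving on. First, run known single-exon deletion and duplication carriers to find settings that recover them. Second, reanalyse the existing data with those settings, probably at a threshold of roughly 4 to 5, passing the additional calls through your planned qPCR. I am confident that the present settings risk missing small events, although I cannot say whether any of your sixty patients carries one.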